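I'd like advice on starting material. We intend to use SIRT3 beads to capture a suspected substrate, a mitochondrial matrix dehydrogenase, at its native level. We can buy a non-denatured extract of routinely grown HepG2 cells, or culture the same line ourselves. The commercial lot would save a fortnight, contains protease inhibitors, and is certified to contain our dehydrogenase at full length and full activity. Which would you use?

Degradation in storage is what usually counts against bought extract, but certified full-length, active protein puts that to rest.

What you can't buy is control over the hours before the cells were broken. Those hours count whenever a bait recognises a temporary mark that the source cells are continually taking off. An enzyme that removes such a mark often loses its grip once the job is done, so perfectly intact prey can still be poor prey.

In HepG2 mitochondria, native SIRT3 may keep your dehydrogenase largely deacylated. The extract would then blot beautifully and yield next to nothing on the beads, steering you away from a true substrate. I can't say that it will. The precedent is SIRT7 with Osterix, and even there deacylation is only the probable explanation.

Culture the cells yourselves, and use the opportunity to inhibit their sirtuins before you harvest. Spiking a finished extract won't replace missing acyl groups. Begin with 10 mM nicotinamide for 24 hours, next to a vehicle-treated set. Since those conditions come from a nuclear protein in bone cells, immunoprecipitate your dehydrogenase to see whether its acylation rises, probing for more than acetylation. Change the dose or time if it doesn't, or if viability or protein level suffers.

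Then offer each lysate to SIRT3 and tag-only beads, adding no NAD⁺. If a larger share of the input binds specifically after nicotinamide, make pretreated cells your standard source.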